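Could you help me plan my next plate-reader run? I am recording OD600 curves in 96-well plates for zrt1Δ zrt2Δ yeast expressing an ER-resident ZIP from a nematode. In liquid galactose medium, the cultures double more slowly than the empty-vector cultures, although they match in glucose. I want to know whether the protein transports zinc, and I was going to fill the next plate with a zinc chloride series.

Give those wells to a TPEN series first. Your protein may be slowing growth by moving too much ER zinc into the cytosol, despite the missing importers. TPEN reaches that pool, while EDTA acts mostly outside the cell.

Start both strains at the same density in replicate galactose wells, with solvent alone or 20 µM TPEN. That starting dose comes from agar, so include 5 and 10 µM in case your control struggles in liquid. Fit the slope of ln(OD600), after subtracting the blank, during exponential growth.

The deciding comparison is the ZIP strain's own rate with and without TPEN. Avoid relying on its ratio to the vector, which can rise just because the vector slows. A real increase is consistent with zinc transport into the cytosol, since chelation should not lighten an expression burden.

Use spare wells for 3 mM ZnCl₂. Further slowing is supportive but could be two separate stresses, while improvement would suggest ER depletion. The approach has little precedent, so follow up with zinc add-back and an inactive mutant.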